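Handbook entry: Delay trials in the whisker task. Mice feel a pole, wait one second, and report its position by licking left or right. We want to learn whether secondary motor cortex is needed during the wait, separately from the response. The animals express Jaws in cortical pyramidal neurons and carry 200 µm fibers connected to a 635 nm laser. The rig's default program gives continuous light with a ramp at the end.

Use the default program, with the following routine checks.

1. Confirm the construct in the surgery record. When ChrimsonR excites GABAergic neurons to silence cortex, fast trains can leave inhibition that reaches the next epoch, so one seeks the lowest effective pulse rate. These mice have Jaws in the pyramidal cells themselves. No inhibitory population is being driven, and the 10 Hz starting point for that approach does not apply.

2. Keep the light on continuously during the delay. Jaws pumps chloride only while illuminated, so brief, widely spaced pulses would let firing resume in the gaps.

3. Set power with an awake optrode recording. Use the least light that suppresses firing well, because excess light heats tissue.

4. Finish the downward ramp before the response cue, and inspect firing at light offset. Abrupt release from hyperpolarization can cause rebound spikes.

5. Interleave unlit trials and run mice without opsin under the same illumination. These controls separate the effects of silencing from those of heat or visible red light.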